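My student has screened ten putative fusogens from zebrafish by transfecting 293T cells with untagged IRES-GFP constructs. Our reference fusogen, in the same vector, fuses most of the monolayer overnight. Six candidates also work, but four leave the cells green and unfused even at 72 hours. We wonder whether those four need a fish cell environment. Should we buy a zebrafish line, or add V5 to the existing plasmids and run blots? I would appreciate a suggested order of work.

Start by taking the reporter out. An IRES-GFP cassette can hide a weak fusogen's activity, and waiting longer may not reveal it. Green cells show that transcript is present, while your reference shows only that a strong fusogen tolerates the vector.

First, put the four ORFs into a common backbone with no tag and no other coding sequence on the message. Do the same for the other six if you want a ranking.

Next, transfect 293T with these, the original plasmids, empty vector and your reference. Use a GFP plasmid in spare wells to follow transfection. Stain F-actin and nuclei at 18 and 48 hours, and base your verdicts on the reporter-free constructs. The cassette effect rests on limited observations and has no established cause, so this pairing is your test of it.

A candidate that consistently fuses only without the cassette is a fusogen whose detection depends on the construct. For any that remain negative, examine expression and surface delivery, remembering that V5 could itself disturb them. Fish cells can wait, since a natural host's cells are not necessarily permissive.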